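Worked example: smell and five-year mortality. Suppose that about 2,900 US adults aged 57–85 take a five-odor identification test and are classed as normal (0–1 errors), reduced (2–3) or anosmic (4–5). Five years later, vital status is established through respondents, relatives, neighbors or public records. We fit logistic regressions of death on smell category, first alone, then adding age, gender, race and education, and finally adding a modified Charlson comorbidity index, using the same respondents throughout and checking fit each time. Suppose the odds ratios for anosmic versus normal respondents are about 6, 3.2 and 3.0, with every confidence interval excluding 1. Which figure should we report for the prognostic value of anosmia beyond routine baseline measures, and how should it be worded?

Let's write 6, 3.2 and 3.0 across the board and ask what each compares. The 6 compares anosmic and normal respondents as we find them, so it includes much that we could have predicted from age and other demographics. The 3.2 compares demographically similar people, and the 3.0 compares people who also carry a similar burden of illness. Since we kept the same respondents throughout, the changes do not come from a shifting sample.

We might worry that the Charlson index squeezes different diseases into one number. Two people with equal scores can have different prospects, and if the deadlier condition also impairs smell, anosmia inherits some of its risk. Dementia is an obvious candidate. How much would have to be left over? Roughly, a condition that quadrupled mortality beyond what our model already allows, and affected 20% of anosmic respondents against 5% of normal ones, would produce a ratio of 1.6 divided by 1.15, or about 1.4. Those are generous assumptions, and they leave us well short of 3. The index also weights diseases by their link to death, and adding it only moved us from 3.2 to 3.0. Entering the diagnoses separately might trim the estimate, but is unlikely to erase it.

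We should also remember that our question is about prognosis. If smell loss picks up undiagnosed disease that routine measures miss, that is part of its value as a marker.

So we report 3.0 with its confidence interval, showing the other two models for context. We can write: "Among US adults aged 57–85, anosmia on a five-odor identification test was associated with about three times the odds of death within five years compared with normal smell, after adjustment for age, gender, race, education and a modified Charlson comorbidity index." We keep the word "odds", since the risk ratio will be somewhat smaller, and we make no claim that smell loss causes death.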